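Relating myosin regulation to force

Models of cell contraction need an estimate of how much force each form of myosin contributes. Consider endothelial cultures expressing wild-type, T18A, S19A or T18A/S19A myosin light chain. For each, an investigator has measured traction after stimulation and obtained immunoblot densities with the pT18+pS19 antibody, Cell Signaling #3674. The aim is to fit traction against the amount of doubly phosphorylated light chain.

Fitting these densities directly would credit two phosphates with force supported by one. The antibody also recognizes blotted S19A bearing only pT18, so wild type and S19A should yield bands, whereas T18A and T18A/S19A should not. Its apparent selectivity in native extracts and immunofluorescence is no guarantee, and each pairing of mutant and assay requires validation.

Instead, resolve the lysates on Phos-tag gels and detect total light chain. Fit traction against the two-phosphate band's fraction of all three forms. For the S19A protein that fraction is zero, however dark its original band.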